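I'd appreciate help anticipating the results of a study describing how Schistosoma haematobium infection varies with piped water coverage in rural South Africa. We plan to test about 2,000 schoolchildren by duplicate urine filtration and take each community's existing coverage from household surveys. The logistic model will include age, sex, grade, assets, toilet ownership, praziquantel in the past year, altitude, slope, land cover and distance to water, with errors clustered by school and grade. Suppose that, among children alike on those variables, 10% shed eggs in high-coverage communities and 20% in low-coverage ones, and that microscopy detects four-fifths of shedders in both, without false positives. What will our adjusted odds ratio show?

The obvious expectation is an odds ratio a little below one half. Shedding prevalences of 10% and 20% give (10/90)/(20/80), or 0.44, for high versus low coverage.

Imperfect microscopy could undo that if it missed more shedders in one group, or if infection were so common that missed cases substantially changed the odds. Here sensitivity is equal, there are no false positives, and prevalence is modest. You will observe 8% and 16%, which preserves the prevalence ratio of 0.50 and gives an odds ratio of (8/92)/(16/84), or 0.46. That shift towards one is tiny beside the sampling error in 2,000 children. Your supposed prevalences already compare children alike on the covariates, so adjustment should recover this contrast, and clustering the errors changes only the confidence interval.

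The straightforward reading holds. Expect an adjusted odds ratio of about 0.46, meaning roughly 54% lower odds of detected infection in high-coverage communities, or about 2.2 if high coverage is your reference.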